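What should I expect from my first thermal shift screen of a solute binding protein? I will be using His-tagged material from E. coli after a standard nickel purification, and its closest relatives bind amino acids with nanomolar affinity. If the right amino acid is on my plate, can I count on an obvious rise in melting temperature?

No. You may get a clear shift, but a tight binder can also show none until exhaustively dialysed, then move by about 10 °C. How often is unknown, since the evidence is thin and mostly from one arginine-binding protein. Leftover host ligand might be responsible, or a contaminant such as imidazole. In theory, excess ligand should stabilise even occupied protein, but don't rely on that. If your plate is flat, dialyse four consecutive times with vigorous stirring and rerun the same compounds before accepting a negative.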